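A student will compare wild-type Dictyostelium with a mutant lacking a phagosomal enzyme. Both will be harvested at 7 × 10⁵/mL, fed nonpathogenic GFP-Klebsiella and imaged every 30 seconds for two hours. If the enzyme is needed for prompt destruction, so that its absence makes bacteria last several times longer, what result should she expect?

Model answer: The reference here works close to the fastest rate that the assay resolves. Such a baseline hides differences when the test sample would have to be quicker still. Since sparse wild-type cells destroy Klebsiella in 3–5 minutes, anyone seeking acceleration should first slow them by growing both lines to 2–5 × 10⁶/mL.

This hypothesis, however, predicts a delay. The control may well be near its limit, but nearly the whole film remains available for recording longer survival.

She should harvest at 7 × 10⁵/mL as planned and plot fluorescence survival from engulfment. The wild-type curve should fall within minutes, with the mutant curve clearly to its right.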